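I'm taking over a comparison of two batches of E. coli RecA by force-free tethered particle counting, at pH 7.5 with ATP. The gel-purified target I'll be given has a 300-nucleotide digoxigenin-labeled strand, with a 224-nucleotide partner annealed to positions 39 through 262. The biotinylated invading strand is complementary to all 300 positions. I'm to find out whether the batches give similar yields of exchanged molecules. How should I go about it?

Target design hurts this kind of count when the anchored DNA is a short duplex paired right to its ends. Stable tethers are then scarce, and two good batches could both look weak.

Here the partner starts at position 39, which leaves 38 nucleotides free, and stops at 262, which leaves another 38. The invading strand is complementary to both stretches. This is already a target with two tails of the right length, so I can use it as supplied.

I'll preform filaments from each batch at 2 µM RecA for 30 minutes at 37°C, keeping the DNA, beads and buffer identical. Each chamber gets 15 minutes of recording and a wash without RecA or nucleotide, alongside the usual RecA-free control. Efficiency is the number of tethers that survive divided by the number of encounters longer than 200 ms, and an active batch should give roughly 10–20%. I'll identify products by matching their Brownian motion to the full-duplex standard, then compare products per encounter between the two batches.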